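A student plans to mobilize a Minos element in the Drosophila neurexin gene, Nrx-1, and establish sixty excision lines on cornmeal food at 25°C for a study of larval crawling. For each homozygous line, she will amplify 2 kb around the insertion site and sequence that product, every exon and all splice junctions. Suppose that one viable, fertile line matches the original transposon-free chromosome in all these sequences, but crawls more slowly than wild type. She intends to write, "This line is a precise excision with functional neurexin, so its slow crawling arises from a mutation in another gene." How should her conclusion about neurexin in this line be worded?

The reasoning she is borrowing comes from the classic reversion test, in which an element leaves, the original sequence returns and the phenotype disappears. That test persuades because sequence and recovered behaviour agree. Her line would have only the sequence, while showing a defect that loss of neurexin can itself cause, so it matters exactly what she has read.

Minos often leaves a small footprint and can produce flanking deletions, but a matching 2 kb product from a homozygous line rules these out at the original site. The exon and junction sequences likewise exclude ordinary coding and splice-site mutations. She is entitled to call the excision precise. Viability and fertility add little, since flies with badly impaired Nrx-1 can survive and breed.

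What remains unread is most of the intronic and regulatory DNA. An excised element can reinsert, and an insertion or rearrangement in those regions could reduce expression while every exon still amplified normally. Minos gives no strong reason to expect a nearby landing, so I would not make this the leading explanation. Still, picking out a slow line from sixty enriches for whatever rare events slow larvae, including another hit in this gene.

The second half of her sentence also outruns the evidence. The mobilization crosses and homozygosing can fix variants elsewhere, and a difference from wild type might reflect several background alleles instead of one mutation. Standard food and temperature raise no special concern, but nothing described maps the defect or measures neurexin.

She should write: "This line is a precise excision, with Nrx-1 exons and splice junctions matching the original chromosome. Neurexin expression and function were not tested, and the cause of slow crawling is undetermined." I think a cause elsewhere is more likely, but an undetected regulatory lesion in Nrx-1 remains a risk, so she should not yet claim functional neurexin.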